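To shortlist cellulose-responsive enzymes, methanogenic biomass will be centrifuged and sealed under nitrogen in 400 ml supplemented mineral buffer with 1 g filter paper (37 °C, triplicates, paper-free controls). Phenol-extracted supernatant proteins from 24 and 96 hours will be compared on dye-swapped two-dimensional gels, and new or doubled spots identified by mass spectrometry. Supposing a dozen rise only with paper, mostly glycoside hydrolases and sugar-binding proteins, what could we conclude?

Filter paper is an adsorbent as well as a substrate. Cellulases with binding modules, cellulosomes and adherent cells can attach to it and disappear from the supernatant. That could remove important enzymes from the list, but it does not discredit those that appear. A false rise would require existing enzymes to bind early and be released as the paper is digested. However, the initial centrifugation discards much of the inherited soluble protein, and four days with cellulose allows substantial new production. Release may affect when spots appear, but is unlikely to explain the whole set, especially any binding proteins that serve soluble-sugar transporters.

The paper also supplies carbon and, through fermentation, acid. One gram in 400 ml is roughly 15 mM glucose equivalents, enough to grow degraders and to challenge a weak buffer. Acid injury could release cellular proteins, but extensive lysis would yield many chaperones, elongation factors and central metabolic enzymes. A set dominated by glycoside hydrolases and sugar-binding proteins argues against that explanation. Growth of degraders is itself a relevant response for this screen.

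The remaining handling could bias recovery. Oxygen exposure during centrifugation may delay anaerobes, supplements may stimulate some growth, and phenol extraction and two-dimensional gels recover some proteins poorly. These steps are shared with the paper-free controls, while dye swapping addresses preferential labeling. None is likely to create a paper-specific rise in carbohydrate-related proteins.

The dozen proteins would therefore be a sound shortlist of cellulose-responsive extracellular candidates, consistent with the community breaking down the paper and taking up its sugars. The hydrolases are the enzyme candidates to take into activity assays, while the binding proteins suggest substrate capture or transport. The result does not distinguish induction per cell from growth of the producers, or establish that each hydrolase attacks cellulose. Extracting the residual paper would extend the list to enzymes that remained bound.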